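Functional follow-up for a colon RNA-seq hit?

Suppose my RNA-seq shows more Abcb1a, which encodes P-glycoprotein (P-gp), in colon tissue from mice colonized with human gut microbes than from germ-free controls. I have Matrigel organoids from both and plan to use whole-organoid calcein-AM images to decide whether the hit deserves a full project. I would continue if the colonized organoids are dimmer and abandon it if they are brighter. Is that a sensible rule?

That rule would have you abandon the hit on evidence that can't test it. Expect the colonized organoids to look brighter, even though colonized colon tissue has more P-gp by both transcripts and staining. Calcein signal depends on esterases activating the dye, and your organoids, usually apical-in, pump toward their own lumen. The images neither refute your sequencing nor show which cultures pump more.

You may wonder what causes the extra brightness. Tissue carboxylesterase 2 transcripts rise with colonization, so quicker hydrolysis could be masking efflux, but that is only a candidate explanation. The tissue differences might instead fade in culture, leaving size, dye access or lower efflux responsible. Your rule needs replacing whichever is true.

Check the brightness gap with and without a saturating dose of a selective P-gp inhibitor at matched imaging settings. If it remains, P-gp isn't the only contributor. For the functional follow-up, inhibitor-sensitive rhodamine 123 transport across organoid-derived monolayers is a place to begin, with adjustment as needed.

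Describe the calcein result simply as brightness, mark P-gp activity as unresolved, and keep the hit on your list.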